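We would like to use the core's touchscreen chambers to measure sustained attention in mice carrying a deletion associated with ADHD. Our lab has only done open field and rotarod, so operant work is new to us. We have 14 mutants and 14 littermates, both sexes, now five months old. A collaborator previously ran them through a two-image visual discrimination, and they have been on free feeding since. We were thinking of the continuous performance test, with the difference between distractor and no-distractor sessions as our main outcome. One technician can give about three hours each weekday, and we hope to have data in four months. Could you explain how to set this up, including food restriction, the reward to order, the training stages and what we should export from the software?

The continuous performance test suits your question, and four months is feasible but tight. Book at least seven chambers, since four runs of 30 minutes plus changeovers will fill your technician's three hours. Also get your collaborator's images and reward assignments, and avoid similar images, because learned preferences can persist.

Take three days of baseline weights, then reduce food over a week to hold each mouse at 85 to 90% of its own baseline, under your approved protocol. Start around 2 to 3 g of chow daily, given after testing, adjust by daily weight, and arrange weekend cover. Order strawberry milkshake, such as Yazoo, keep to one brand, and offer it in the home cage first. Use 20 microlitres per reward and flush the lines daily, as they clog.

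After two or three habituation sessions, train mice to touch a white square shown for 10 seconds, then the target pattern shown for 5 seconds, advancing at roughly 40 rewards per session. Next add one non-target on half the trials, and finally four non-targets, with stimuli lasting about 2 seconds and correction trials after false alarms. A common criterion is d-prime, the measure of discrimination, above 0.6 on consecutive days. Allow six to ten weeks, starting from the core's standard program if it has one.

Keep that criterion even if time runs short. Two-image training doesn't teach withholding, and a mouse that touches everything scores the same with and without distractors, so it looks undistractible. Evidence for this carryover is mixed and it may not affect your mice, so check that each one's hit rate clearly exceeds its false alarm rate in plain sessions, and train longer if it doesn't.

For testing, alternate at least four distractor and four plain sessions with identical timing, counterbalancing order and keeping the technician blind. Pilot the distractors, because their effect in mice can be small. Difference scores are noisy, so analyse genotype by condition across all sessions, including sex, and expect to detect only large effects. That comparison measures distractibility, so also prespecify decline within sessions for sustained attention. If distractors do little in mice that discriminate well, shorten the stimuli to 1 and 0.5 seconds.

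Export trial-level timestamps, stimulus, condition, hits, misses, false alarms, correct rejections, correction flags, intertrial touches, and response and reward latencies. Calculate d-prime and response bias without correction trials, so that overactivity isn't mistaken for inattention.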